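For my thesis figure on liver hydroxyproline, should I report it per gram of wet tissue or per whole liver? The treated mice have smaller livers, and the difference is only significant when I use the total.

Report both, in adjacent panels, with liver weight beside them. They answer different questions, and showing only the significant one would overstate the result. If you specified a primary measure beforehand, keep it. Otherwise I would lead with µg per gram, the more conventional measure.

The total is concentration multiplied by liver weight, so your difference may largely reflect the smaller livers. It could still be a real benefit, because a treatment that clears fat or water concentrates the remaining collagen and can hide a reduction per gram. To work out which applies, I would do the following.

1. Compare effect sizes and 95% confidence intervals for both measures. A 20% fall per gram that narrowly misses significance is quite different from no change.
2. Find out why the livers are smaller, using liver-to-body-weight ratio and triglyceride or steatosis scores. If the whole mouse is smaller, consider reduced food intake or toxicity.
3. Check fibrosis independently with blinded Sirius red area, supported by Col1a1 expression or αSMA staining. Fat also dilutes the stained area, so exclude vacuoles from the denominator.
4. If fat content differs and you have homogenate left, express hydroxyproline per mg of protein, which is less affected by steatosis.

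Calculate each total from that mouse's own liver weight, plot individual animals, and state which lobe you sampled, since the total assumes it represents the whole organ. Include healthy controls if you have them, to show how much excess collagen there was to begin with.

For the text, you could write: "Treated mice had lower liver weight and total hepatic hydroxyproline, while hydroxyproline concentration did not differ significantly." If the histology also improves, you have reasonable support for reduced fibrosis. If it doesn't, limit the claim to lower total collagen in a smaller liver.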